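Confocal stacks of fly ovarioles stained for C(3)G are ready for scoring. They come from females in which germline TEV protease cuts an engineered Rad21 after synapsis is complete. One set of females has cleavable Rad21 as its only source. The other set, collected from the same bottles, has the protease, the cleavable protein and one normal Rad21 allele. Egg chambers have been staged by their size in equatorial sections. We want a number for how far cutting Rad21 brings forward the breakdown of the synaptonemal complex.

The usual estimate is the difference between these two sets, but it assumes that a normal allele prevents all damage. Both sets built cleavable Rad21 into their chromosomes, and both had it cut. Being able to assemble a complex from one allele's product does not guarantee surviving that loss.

Call the undisturbed breakdown stage S. Cleavage advances it by A in the first set and by B in the second. The observed gap is therefore:

(S − B) − (S − A) = A − B.

B can be roughly half of A, so the gap may show only half the answer.

To separate the terms, measure S directly. Collect females of each Rad21 genotype lacking the protease, using a parallel cross if necessary. Score about 30 ovarioles per group for the stage when C(3)G is nucleoplasmic apart from chromatin dots. Subtract each induced mean from its protease-free mean, and compare the distributions by Mann-Whitney. Report A as the full effect and B as partial loss.

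Not every lab finds the same pattern, so check whether B exceeds zero in your stocks.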